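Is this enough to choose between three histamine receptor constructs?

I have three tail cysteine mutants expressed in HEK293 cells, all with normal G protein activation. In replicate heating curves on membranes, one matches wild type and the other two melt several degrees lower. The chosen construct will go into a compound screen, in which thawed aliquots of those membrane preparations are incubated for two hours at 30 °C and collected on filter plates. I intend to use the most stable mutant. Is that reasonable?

Yes, use the one that matches wild type.

A ranking like yours can mislead when the receptor is going to be purified into detergent. A mutant lacking a palmitoylated cysteine may seem normal in the bilayer and become fragile in a micelle, while an apparently weaker mutant may hold up well. For that kind of project, you would purify every functional candidate and compare them in the final detergent.

Your screen uses the same membranes that you heated. The receptor stays in its bilayer right through to filtration, so you have already measured stability where it matters. Purifying the mutants would not improve this decision.

Just do the ordinary check under working conditions. Thaw an aliquot, hold it in screening buffer at 30 °C for two hours, and divide its background-subtracted activity by that of a freshly thawed sample. Include the solvent concentration your compounds will bring, and run wild type alongside. If enough activity remains to give a good assay window, start the screen.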